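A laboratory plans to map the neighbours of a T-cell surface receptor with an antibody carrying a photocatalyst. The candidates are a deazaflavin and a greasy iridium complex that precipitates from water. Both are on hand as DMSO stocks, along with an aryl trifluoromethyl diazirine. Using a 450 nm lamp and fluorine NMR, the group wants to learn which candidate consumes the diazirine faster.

Most people would first put both catalysts in 50% DMSO, so that everything dissolves. This understates deazaflavin's activity, because under light it oxidises DMSO to dimethyl sulfone and consequently decomposes sooner. Test it in phosphate-buffered saline instead, allowing only the DMSO that the stocks bring. To 980 µL of buffer, add 10 µL each of 10 mM diazirine and 1 mM deazaflavin, giving 2% DMSO, then sparge with argon and irradiate. Keep 1:1 DMSO/water for the iridium. Ideally, run both catalysts in both media, trusting buffer most for work on cells.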